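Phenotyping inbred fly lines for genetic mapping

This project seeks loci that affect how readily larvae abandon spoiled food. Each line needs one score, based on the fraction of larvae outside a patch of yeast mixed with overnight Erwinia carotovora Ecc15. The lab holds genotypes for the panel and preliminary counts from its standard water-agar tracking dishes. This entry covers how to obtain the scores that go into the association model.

1. Collect the scores on nutrient agar, and leave the water-agar counts out of the model. On plain agar, even responsive larvae stay, so line differences could reflect unrelated wandering. Stationary-phase Ecc15 apparently needs fresh nutrients to become aversive, and yeast paste is insufficient. Pour plates with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter.

2. Resuspend the culture in PBS at OD600 200 and blend 100 µL into 0.5 g of yeast, about 500 µL. Nominal density is suspension OD × suspension volume ÷ yeast volume, which gives 40.

3. Spot 100 µL per plate and allow 30 minutes at room temperature, so the bacteria can draw on the medium. This wait works, although the minimum is unknown.

4. Add at least 40 rinsed second-instar larvae, keep them dark, and count those off the food repeatedly for at least 2.5 hours. Repeated counts distinguish slow lines from unresponsive ones.

5. Validate with a reference line before starting the panel. Run the live mixture on LB and agarose together, expecting most larvae to leave on LB and almost none on agarose. The cue is unidentified, so behavior is the check. Colony counts show only viability.

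6. Pilot the dose, then fix it for all lines. Densities of 20–40 act quickly and 5–10 more slowly, so changing dose would shift the scores.

7. Include clean yeast, plus heat-killed Ecc15 and harmless E. coli at matched density, all on LB. Larvae should remain on each, which separates avoidance from restlessness.

8. Run triplicate plates in three independent experiments. For each line, subtract the fraction off clean yeast from the fraction off live Ecc15 at a time chosen during the pilot. Map the average difference, which now measures a response to a stimulus that was present.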